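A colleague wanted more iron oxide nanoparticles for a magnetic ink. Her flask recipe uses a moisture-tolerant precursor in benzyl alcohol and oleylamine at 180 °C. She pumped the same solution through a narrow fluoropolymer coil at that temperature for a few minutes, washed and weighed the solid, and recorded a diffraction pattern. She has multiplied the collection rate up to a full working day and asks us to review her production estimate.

A figure like this comes from the first minutes of a clean tube, before much solid can accumulate. Oxide forming in a single organic stream is liable to plug the coil, so the daily total may never be reached.

She should try introducing water through an unheated T-junction, starting with 1.5 mL/min against 2 mL/min of precursor. The water is meant to boil. The working explanation is that steam propels the organic droplets and clears the passage while the reaction proceeds inside them. She should therefore start without pressurization, with the outlet fastened in a vented vessel behind a fume hood shield.

Her precursor tolerates moisture and her medium is high-boiling and largely immiscible with water, so the attempt is reasonable. However, the approach is established only for ceria. She should check phase, size and shape against her flask product by diffraction and microscopy, as the crystals may grow larger.

A sound estimate needs successive timed fractions from a longer run, corrected to oxide mass by thermogravimetry. Transit time needs a tracer, since boiling defeats calculation from tube volume.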